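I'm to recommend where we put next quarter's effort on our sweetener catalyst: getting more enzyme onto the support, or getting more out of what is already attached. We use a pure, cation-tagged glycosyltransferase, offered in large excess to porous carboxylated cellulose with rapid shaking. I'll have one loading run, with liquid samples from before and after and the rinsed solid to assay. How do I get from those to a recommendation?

My choice turns on effectiveness, meaning how active the attached enzyme is compared with an equal mass of starting enzyme. So I need the attached mass.

If I infer it from missing activity, I'll get about double what a protein balance gives under our conditions, and about half the effectiveness. That could steer us toward fixing sluggish enzyme when low binding deserves the attention. A steady control without cellulose wouldn't protect me, because it misses any loss that needs cellulose.

I'll therefore measure total protein and activity at the start (P₀, A₀) and in supernatant plus rinses (P₁, A₁). Protein yield is (P₀ − P₁)/P₀. Effectiveness is the solid's activity over [(P₀ − P₁) × A₀/P₀]. If A/P drops, my memo will also list (A₀ − A₁)/A₀ as apparent activity yield and identify effectiveness as protein-based.

The support might preferentially pick up active molecules, in which case my figure would flatter how much activity they keep. The gap can't tell me that, so I'll note the possibility.

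I'll recommend working on binding if protein-based effectiveness is already high, and on the attached enzyme's performance if it is low.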